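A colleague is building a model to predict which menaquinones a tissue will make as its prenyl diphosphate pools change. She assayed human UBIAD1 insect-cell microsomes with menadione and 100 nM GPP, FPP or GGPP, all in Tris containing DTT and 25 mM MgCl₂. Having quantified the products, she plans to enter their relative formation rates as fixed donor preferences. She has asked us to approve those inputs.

These inputs are not ready, because an identical buffer does not treat the three donors equally. Added magnesium stimulates microsomal UBIAD1 with GPP and FPP up to 30 mM, yet depresses the GGPP reaction, which runs fastest unsupplemented. Preferences obtained at 25 mM probably lean toward short chains, and the model could underpredict the share of MK-4.

She should repeat the assay for every donor at 0, 0.1, 1, 10 and 30 mM added MgCl₂, holding everything else constant. The MK-4 shortfall at each level is 1 − (supplemented rate / unsupplemented rate). The low concentrations deserve particular care, since free magnesium in cells is around 1 mM or less. If MK-3 climbs while MK-4 drops, general enzyme damage is unlikely.

She should then tabulate rates in a common buffer and at each donor's optimum, label them with their magnesium levels, and see whether her predictions survive the change.

This pattern has not held in every laboratory or preparation. She needs to verify it, along with the pH optimum, before extrapolating to tissue.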